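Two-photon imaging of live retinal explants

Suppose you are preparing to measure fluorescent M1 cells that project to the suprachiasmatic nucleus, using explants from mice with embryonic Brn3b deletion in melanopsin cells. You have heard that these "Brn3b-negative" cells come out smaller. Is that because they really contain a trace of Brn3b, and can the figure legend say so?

They do shrink, but the reason is unsettled. Trace Brn3b might shape them, though evidence for it is thin. The population could also be mixed, or affected through other subtypes.

1. Count and image them in both genotypes at matched positions, because they are part of the phenotype.
2. Afterward, compare per-cell Brn3b mRNA with confirmed knockouts in one batch, because faint signals need a reliable background.
3. Report the shrinkage in the legend without assigning a cause, because showing direct dependence takes a deletion restricted to these cells.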